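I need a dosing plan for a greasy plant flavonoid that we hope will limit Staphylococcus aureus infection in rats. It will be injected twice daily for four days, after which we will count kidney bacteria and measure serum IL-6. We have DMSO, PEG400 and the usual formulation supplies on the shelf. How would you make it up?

Most people would reach for 5% DMSO/40% PEG400 and add a matched control. However, PEG400 at that strength inhibits Pseudomonas aeruginosa, and the blend can reduce organ bacteria and inflammation from a remote injection site. No control recovers a benefit hidden that way.

Put inactivity ahead of solubility, and try 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin. Staphylococci may respond differently, so check growth curves, then compare blank vehicle with equal-volume saline in infected rats on your schedule. Use it only if counts and IL-6 shift little relative to the expected flavonoid effect.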